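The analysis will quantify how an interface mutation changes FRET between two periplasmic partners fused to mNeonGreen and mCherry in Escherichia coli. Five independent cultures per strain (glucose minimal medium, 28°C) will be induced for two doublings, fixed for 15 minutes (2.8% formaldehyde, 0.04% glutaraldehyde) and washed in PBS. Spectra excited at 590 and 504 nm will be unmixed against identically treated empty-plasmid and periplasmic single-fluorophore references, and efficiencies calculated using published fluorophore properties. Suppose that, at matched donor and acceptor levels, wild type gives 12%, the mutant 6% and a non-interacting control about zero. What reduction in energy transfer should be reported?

Suppose our answer were wrong despite clean controls. What could they have missed? A zero in the non-interacting pair checks unmixing and bystander transfer, but not the efficiency scale.

We might suspect that the oxidizing periplasm changes the spectra. However, both chromophores are sheltered inside barrels that fold well there, and our references share the compartment and fixation. Any change in shape is already included in the unmixing.

Published quantum yields and extinction coefficients could still be off for fixed cells, and some mCherry may be immature. These errors chiefly rescale both efficiencies together. If both read a fifth too low, the true values would be 15% and 7.5%, still a halving. To create the whole difference, the mutant would need roughly half the functional acceptor fraction. That is unlikely with identical fluorophores, induction and fixation, and matched fluorescence levels.

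We should report about a 50% reduction in apparent FRET efficiency, from 12% to 6%, or six percentage points, with uncertainty from the five cultures. The relative change is more secure than the absolute efficiencies. It is consistent with a weakened or rearranged interaction, but does not imply a twofold change in affinity.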